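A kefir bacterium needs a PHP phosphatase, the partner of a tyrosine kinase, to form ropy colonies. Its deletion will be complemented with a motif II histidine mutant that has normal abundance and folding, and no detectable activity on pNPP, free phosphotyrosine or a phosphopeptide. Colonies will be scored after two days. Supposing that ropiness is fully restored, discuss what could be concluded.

Model answer: An overexpression artefact is the standard objection, but abundance is normal.

The real difficulty is that inactivity is established only outside the setting that matters. A system silent in one test may do enough elsewhere to produce an effect. Drug-dependent cell labelling in mouse mammary glands, for instance, can occur without the drug during pregnancy, probably by leak. Here, unnoticed action on the kinase would make ropiness seem independent of catalysis.

One could conclude only that the histidine is dispensable. In at least one PHP enzyme, a mutant at this predicted metal-binding residue fails on all three artificial substrates, yet roughly equals wild type on the kinase in an endpoint assay. A noncatalytic role requires rescue by a mutant, preferably alanine at the motif III catalytic arginine, that leaves purified kinase fully phosphorylated after long incubation and leaves it hyperphosphorylated in cells.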